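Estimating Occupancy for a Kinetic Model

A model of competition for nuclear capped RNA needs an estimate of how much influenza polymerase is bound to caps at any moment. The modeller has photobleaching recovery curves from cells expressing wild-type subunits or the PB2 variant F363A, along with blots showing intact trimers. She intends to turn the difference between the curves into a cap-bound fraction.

The usual calculation treats the mutant as free and takes the bound fraction as 1 − D(wild type)/D(mutant), where D is the apparent diffusion coefficient. This credits cap binding with every contact the mutation disturbs. F363A moves roughly four times faster, but despite assembling properly it also loses most of its association with RNA polymerase II (Pol II). That loss may not explain all its speed, yet it makes the calculated fraction uninterpretable.

Before fitting, purify each complex through tagged PB1 and blot for its subunits and endogenous serine-5-phosphorylated Pol II. Require wild-type amounts of Pol II per complex across replicates. Also require loss of both directly measured cap binding and cap-dependent transcription.

Switching to F404A does not remove this second requirement. It preserves Pol II binding and ordinary mobility, but its cap-dependent defect varies between laboratories. Only after confirming the defect in her construct can the modeller conclude that caps probably contribute little to retention. Even then, a small cap-bound pool could escape detection.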